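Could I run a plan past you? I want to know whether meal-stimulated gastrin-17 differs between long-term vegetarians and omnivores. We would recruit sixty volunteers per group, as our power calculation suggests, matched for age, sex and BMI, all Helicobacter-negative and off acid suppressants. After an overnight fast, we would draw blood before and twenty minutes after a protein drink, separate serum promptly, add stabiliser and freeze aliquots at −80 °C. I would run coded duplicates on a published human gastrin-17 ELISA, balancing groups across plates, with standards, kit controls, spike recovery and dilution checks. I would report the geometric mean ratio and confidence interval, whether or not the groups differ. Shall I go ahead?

My first thought is whether serum from vegetarians could behave differently in this assay. The ELISA is intended for human gastrin-17, and diet does not change the peptide's sequence. Gastrin circulates in several lengths and in sulfated and unsulfated forms, but I see no good reason to expect a dietary shift large enough to distort a gastrin-17 assay. Spike recovery and dilution checks should reveal important serum interference, and a protein drink is unlikely to cause much lipaemia within twenty minutes.

Gastrin-17 can degrade after collection, but prompt separation, stabiliser and aliquots at −80 °C address that. Balancing groups across plates keeps plate differences from masquerading as a dietary effect. The major biological distortions would be Helicobacter infection and acid suppression, both of which you exclude. Autoimmune gastritis could produce an occasional high value, but it should be uncommon, and nothing here suggests it would cluster in one group.

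I also wonder whether the challenge means the same thing in both groups. Peptides and amino acids stimulate antral G cells whether or not someone eats meat, so a common protein drink is a fair stimulus. Habitual diet might alter the size or speed of the response, and one sample cannot describe the whole curve. However, twenty minutes is a sensible point for capturing the early rise, and a difference there would be a real answer to your question. The fasting sample helps distinguish a higher starting level from a larger response. Other habits may accompany vegetarianism, but that limits causal claims rather than the comparison you propose.

I would go ahead as planned. I am fairly confident that the risk of a misleading result from these samples or steps is low, and the geometric mean ratio with its confidence interval suits a hormone whose concentrations are usually skewed.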